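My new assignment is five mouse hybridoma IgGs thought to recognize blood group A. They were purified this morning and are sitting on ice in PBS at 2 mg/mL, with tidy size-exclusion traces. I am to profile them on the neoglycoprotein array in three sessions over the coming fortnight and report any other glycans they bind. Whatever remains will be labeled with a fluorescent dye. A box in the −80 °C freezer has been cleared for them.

I am being asked about extra binding, which is exactly what freezing in bare PBS can manufacture. It can look quite selective, and repeating the size-exclusion runs might reveal nothing. These tubes therefore need protection today.

Either 1% bovine serum albumin (BSA) or 0.2 M trehalose would serve, but BSA would take up the dye, so I choose trehalose. After holding back unfrozen material for session one, I will mix 400 µL of each antibody with 100 µL of 1 M trehalose and relabel it as 1.6 mg/mL. It will be snap-frozen in 20 µL lots, each used once.

My real quality test is the slide. I will store our anti-tubulin IgG the same way, and also compare a fresh portion with one repeatedly frozen in PBS to see which spots respond to damage. I expect dinitrophenylated BSA and the Kdo trisaccharide, though evidence across platforms is thin. Signals there stay out of my cross-reactivity list pending retesting. Signals shared by relatives of blood group A are more believable, and I will check them by ELISA.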